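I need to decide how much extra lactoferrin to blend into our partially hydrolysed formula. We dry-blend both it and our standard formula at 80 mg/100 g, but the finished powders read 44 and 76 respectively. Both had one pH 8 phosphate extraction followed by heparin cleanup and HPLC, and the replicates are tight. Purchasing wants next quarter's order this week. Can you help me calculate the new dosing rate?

Measure spike recovery in both powders before changing the dose. An assay that misses about half could explain your entire shortfall, and it could still give tight replicates.

Add 80 mg/100 g to portions of each powder, and calculate percentage recovery as 100 × (spiked result − unspiked result) / 80. Run your present procedure alongside two pooled extractions in warm pH 8 phosphate. That buffer often performs well, but experience with hydrolysed formula varies greatly between laboratories, with no tested explanation.

Should recovery stay under roughly 90%, use phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, freshly made and brought to pH 6.0. These work best in combination to free the protein and favour capture, and higher pH erodes the benefit. At your level, consider two or three extractions. The recipe has little independent support, so verify it with new spikes.

Then reassay and base the order on those values. If a gap persists, investigate blending and ingredient quality, remembering that fresh spikes cannot vouch for denatured protein.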